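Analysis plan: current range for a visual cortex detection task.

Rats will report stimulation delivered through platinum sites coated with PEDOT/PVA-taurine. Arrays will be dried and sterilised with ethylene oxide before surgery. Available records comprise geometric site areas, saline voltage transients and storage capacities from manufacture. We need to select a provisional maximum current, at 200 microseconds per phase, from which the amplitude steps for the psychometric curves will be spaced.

The usual choice would be to derive this maximum from the manufacturing transients. That risks excessive currents, because drying and sterilisation probably reduce injectable charge even when storage capacity appears intact. Evidence is too slight to supply a correction factor.

We will therefore retest every sterilised, aerated and fully rehydrated array with balanced biphasic pulses of 200 microseconds per phase. The baseline ceiling will be the current at which end-cathodic voltage minus access voltage reaches −0.6 V against Ag/AgCl. Amplitude steps will stay below it and remain provisional until polarisation is checked in tissue.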